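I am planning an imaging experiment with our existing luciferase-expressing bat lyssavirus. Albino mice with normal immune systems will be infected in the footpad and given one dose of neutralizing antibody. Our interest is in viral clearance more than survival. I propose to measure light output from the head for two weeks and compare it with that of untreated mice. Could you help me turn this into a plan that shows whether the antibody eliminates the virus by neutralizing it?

The biggest change is to keep the mice to about day 100. With some lyssaviruses, a treated mouse can have a dark brain scan while virus goes on replicating at the inoculation site. The brain can then light up two to three weeks after dosing, just after you planned to stop. Other single-dose regimens give lasting survival even after brain infection. Labs have had differing outcomes, so your combination needs its own test.

1. Set up untreated controls and two dosing times, such as days 3 and 5. Record weight and clinical signs throughout, and apply your humane endpoints.

2. Begin imaging on day 3 or 5, covering the foot and spine as well as the brain. Scan three times a week for two weeks, then weekly until every site is negative at least twice running.

3. Keep observing after the scans stop, because imaging misses small amounts of virus.

4. For each dosing time, compare survival when the last control dies with final survival. Expect the earlier dose to do better. If it does worse, repeat with larger groups before believing it.

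5. Run quantitative RT-PCR on the brains of sick controls and any mice that decline late. Report late cases with comparable loads as delayed disease. If none decline, report durable protection for that regimen over that period.

6. Assay the survivors' brains at the end, since sampling is terminal. RNA can linger for months, and finding it proves neither infectious virus nor a coming relapse.

7. To test whether neutralization alone is responsible, add treated mice lacking adaptive immunity and a group given an Fc-disabled antibody that neutralizes equally well. For one antibody at least, treatment without adaptive immunity only delays death.

Amend the protocol to 100 days, and reserve the word "cleared" for mice that finish healthy with negative scans and negative brain PCR.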